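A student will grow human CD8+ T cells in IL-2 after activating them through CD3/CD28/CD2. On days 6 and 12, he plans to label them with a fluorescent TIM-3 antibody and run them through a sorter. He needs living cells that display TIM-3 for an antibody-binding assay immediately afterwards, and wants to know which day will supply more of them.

Use the ordinary surface stain on both days, and sort as planned.

**1. Which feature of the experiment makes that sufficient?**

The student needs live cells with TIM-3 available to an antibody at the time of collection. Surface staining measures exactly that. A cell whose TIM-3 is all internal would not meet his requirement, however much it contained.

**2. For what question would the same readings be inadequate?**

They could not establish whether overall expression changes with culture age. In cells grown this way, surface TIM-3 decreases from day 4 to day 14, although mRNA per 18S rRNA and protein per actin increase. An expression comparison therefore needs an immunoblot of equal cell numbers too. His choice of sorting day does not depend on total protein.

**3. How should he choose the day?**

He should stain on ice, gate on live singlets and set the positive boundary with a fluorescence-minus-one control. He then multiplies the positive fraction by the viable cell count and uses the day with the larger yield.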